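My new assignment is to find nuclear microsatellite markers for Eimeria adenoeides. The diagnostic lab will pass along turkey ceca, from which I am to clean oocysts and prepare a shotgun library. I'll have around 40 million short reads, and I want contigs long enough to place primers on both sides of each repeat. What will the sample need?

It needs a high parasite share, which DNA yield won't reveal. In Guelph-strain E. tenella from chicken ceca, newly sporulated oocysts can deliver just a tenth of the nuclear depth of five-week-old ones. I should watch for that in turkeys, though it may not carry over.

Why would age help? Replication can account for the rise during sporulation, but most of the gain comes later. Decay of leftover host and bacterial DNA is an untested explanation. Easier breakage is another possibility, in which case better lysis might save much of the wait. I can decide without settling this.

I'll bleach one of two equal sporulated aliquots, wash and bead-beat both, and count genomes by single-copy nuclear qPCR. Copies times 0.06 pg, borrowing the E. tenella mass, gives an estimate to set against total DNA. Bleach alters the wall too, so this won't identify the cause.

If either extract is mostly parasite, I'll use that preparation immediately. Otherwise I'll agitate the batch in 2% w/v potassium dichromate at 21 °C for five weeks, then wash and extract.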